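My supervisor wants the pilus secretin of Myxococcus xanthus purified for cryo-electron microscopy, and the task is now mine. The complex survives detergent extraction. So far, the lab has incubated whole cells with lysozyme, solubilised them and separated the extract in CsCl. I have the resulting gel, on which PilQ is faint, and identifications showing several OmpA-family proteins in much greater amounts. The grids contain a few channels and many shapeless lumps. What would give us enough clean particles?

Growing more cells would just give me more of the same mixture. The contaminants share an ability to bind peptidoglycan, so I suspect that the lumps are wall fragments coated with protein. Lysozyme had poor access in whole cells, and anything it missed could sediment alongside PilQ. What matters most is digesting after extraction and then spinning away from the released proteins.

I will first keep washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, 1% dodecyl maltoside (DDM), nuclease and protease inhibitors. I will remove debris at 10,000 × g for 25 minutes at 4 °C, then centrifuge the supernatant at about 140,000 × g for 40 minutes at 12 °C.

That pellet is where the enzyme belongs. I will take it up in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme, allow 15 minutes at 37 °C, and repeat the fast spin. I will save the supernatant, where the OmpA-family proteins ought to appear.

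The new pellet goes into 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, with CsCl added to 30% (w/v). After 17 hours at about 215,000 × g in a small swinging-bucket rotor, I will dilute each fraction in buffer containing 500 mM NaCl and 0.5% DDM, pellet it and resuspend it free of CsCl.

Gels and negative staining will locate the channels, and mass spectrometry will tell me whether PilQ dominates. A pilQ deletion should lack the particles. I must also remember that loosely attached inner-membrane partners may be lost.

I cannot assume that this works in Myxococcus, since the supporting evidence is narrow. I will split the first harvest and run both orders.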